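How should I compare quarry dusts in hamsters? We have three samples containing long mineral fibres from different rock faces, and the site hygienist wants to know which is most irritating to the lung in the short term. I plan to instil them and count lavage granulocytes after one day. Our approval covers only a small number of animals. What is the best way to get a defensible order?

Most people would start by comparing mean granulocyte counts and sorting the dusts accordingly. With long fibres, that can give the wrong order. Heavily affected regions become congested and may give up few cells, leaving a damaging dust looking unremarkable.

You need sections of unwashed lung taken at the same time. Since animals are scarce, consider tying off one lung for histology and lavaging the other with a reduced volume. Do this in all groups, including vehicle, short-fibre and long-fibre controls. Fix the reserved lung with 10% formalin and stain sections from all its lobes with haematoxylin and eosin, remembering that one side can miss patchy lesions. With labels hidden, grade infiltrates, early granulomas and interstitial thickening on a predefined scale.

Then put grades beside counts. Matching orders can be reported. A dust with heavy damage and few cells stays tied or unresolved, and "weak" requires both to be low.

This concern rests on sparse mouse evidence, so watch your long-fibre control. If only its tissue responds, don't trust the lavage order.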